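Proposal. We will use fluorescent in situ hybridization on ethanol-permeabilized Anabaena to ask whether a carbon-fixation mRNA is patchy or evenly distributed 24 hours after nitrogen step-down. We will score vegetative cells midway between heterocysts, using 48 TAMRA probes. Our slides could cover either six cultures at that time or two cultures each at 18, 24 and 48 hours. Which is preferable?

Review. Probing material that includes thick-walled cells raises the question of access, because an unreached target looks absent. Insecticides can similarly seem inert on psyllids, probably through poor uptake across wax. Heterocysts do label until about 20 hours, go dark at 24 and reappear as mature positives at 48, probably through changes in their envelope. A project about them would need the longer series.

Your measurements, however, come entirely from vegetative cells, which lack that envelope. The heterocysts may well be blank, but they serve only as landmarks and remain recognizable in brightfield. Choose six cultures at 24 hours, and apply the ordinary pigment correction from unprobed vegetative cells.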